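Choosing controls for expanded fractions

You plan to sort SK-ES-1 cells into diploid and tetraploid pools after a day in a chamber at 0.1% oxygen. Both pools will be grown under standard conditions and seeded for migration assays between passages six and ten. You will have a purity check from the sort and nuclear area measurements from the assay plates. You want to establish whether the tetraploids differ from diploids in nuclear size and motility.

A quick comparison of these pools would wrongly suggest that the tetraploid nuclei are not enlarged. By these passages, the exposed diploids have large nuclei too, despite looking normal at sorting. Diploids with no hypoxic history do not change. The cause has not been identified, and a sorting-day check misses the shift.

To set up, sort both pools from unexposed cells as well, with a DNA dye plus FUCCI. Make the passage-matched, unexposed diploids your reference. Record nuclear area for all four pools against parental cells after the sort and at seeding, and compare each pool's two readings. Test migration in the unexposed tetraploids before ascribing a difference to ploidy alone.

At seeding, act on what you find.

- If both diploid pools are unchanged, continue with the unexposed reference.
- If both have changed, inspect your culture conditions, sort and imaging.
- If only the exposed diploids have enlarged, measure their DNA content, since size does not prove ploidy, and remove them from the diploid control group.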